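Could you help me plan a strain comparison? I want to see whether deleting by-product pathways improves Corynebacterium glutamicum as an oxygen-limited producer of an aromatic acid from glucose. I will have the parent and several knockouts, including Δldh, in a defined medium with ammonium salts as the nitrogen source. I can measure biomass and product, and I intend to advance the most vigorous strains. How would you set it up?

Don't cut on vigour. When making 3-amino-4-hydroxybenzoate, oxygen-limited Δldh grows poorly in urea-free CGXII but outproduces its parent, and urea improves its growth. Other deletions and products are untested, so check yours. Grow mutants and parent with and without urea, in replicate, comparing doses while holding volume, agitation and aeration constant. Measure titre alongside biomass. Keep any slow grower with good titre. Where urea improves growth without costing titre, give it to both mutant and parent in fed-batch. Then pick your strain on fed-batch titre and yield in the same medium.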